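Cell biologists tend to assume that a protein on the cell surface will pick up a chemical label added from outside. But the membrane protein TMC1 from mice arrives at the surface and labels poorly, while its human counterpart labels well. Its reactive lysines are probably tucked against the membrane or tied up with neighbouring residues.

The difficulty is a general one. A label measures how much target is available to it, which may be far less than how much exists.

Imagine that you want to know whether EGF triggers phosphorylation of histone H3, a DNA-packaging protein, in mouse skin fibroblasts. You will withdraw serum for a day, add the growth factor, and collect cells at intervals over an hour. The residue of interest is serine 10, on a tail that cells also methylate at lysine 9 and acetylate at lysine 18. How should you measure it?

As with TMC1, the site has close neighbours, and neighbours can make a target unreadable without making it any rarer. An antibody would be your label, and two methyl groups on lysine 9 are enough to stop many phosphoserine-10 antibodies from binding. You could watch an hour of active signalling and record no change.

In starved human fibroblasts, the detectable rise after EGF can occur on precisely these dimethylated tails. Results from other laboratories are mixed, and for your mouse cells this is only a suspicion, so design the measurement to test it.

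Buy an antibody to the combined mark, H3K9me2S10ph. Try it on spots of synthetic H3 tail bearing neither modification, each alone, and both, and accept it only if it requires both. Then blot every time point with it and, separately, with a conventional H3S10ph antibody, normalising each to total H3. Examine both curves before calling phosphorylation unchanged.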